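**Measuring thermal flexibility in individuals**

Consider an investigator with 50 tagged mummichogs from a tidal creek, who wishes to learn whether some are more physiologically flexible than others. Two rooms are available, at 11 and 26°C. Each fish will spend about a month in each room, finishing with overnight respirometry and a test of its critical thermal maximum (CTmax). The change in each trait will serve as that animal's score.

Test every fish cold first, keeping constant-temperature controls to reveal time and retesting effects. Warm acclimation and testing can outlast a month of cold, elevating CTmax by about 1°C and depressing metabolism, whereas no reverse effect is apparent. Starting warm therefore understates CTmax plasticity and exaggerates metabolic plasticity. Counterbalancing merely halves the average error, while adding spurious variation among individuals.

If both sequences are necessary, allow six to eight weeks after cooling, and compare individuals within sequences. These precautions remain untested, so also estimate the difference between sequences separately at each temperature.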